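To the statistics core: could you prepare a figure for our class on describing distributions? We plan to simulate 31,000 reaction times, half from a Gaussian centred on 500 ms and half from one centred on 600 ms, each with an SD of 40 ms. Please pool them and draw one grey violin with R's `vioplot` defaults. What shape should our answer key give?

Sampling noise is the usual concern, but with 31,000 values the outline will barely change between runs. What matters more is that students will count peaks on an estimated curve. Such curves average over neighbouring values, and a valley narrower than the averaging window can disappear.

Your groups sit 2.5 SD apart, so the true distribution has two peaks with a shallow valley at 550 ms. Expect default `vioplot` to draw one bulge, probably because it smooths too heavily. A key based on that picture would reward the wrong answer.

A single `vioplot` bulge cannot justify the word "unimodal", even at this sample size. We suggest running `diptest::dip.test(x)`, which should give a small p-value, meaning evidence against one mode. We would also draw the same values with ggplot2's `geom_violin` and `DataVisualizations::MDplot`, both of which should show two peaks. Print these beside the original, label each with its function, and have the key say "bimodal".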